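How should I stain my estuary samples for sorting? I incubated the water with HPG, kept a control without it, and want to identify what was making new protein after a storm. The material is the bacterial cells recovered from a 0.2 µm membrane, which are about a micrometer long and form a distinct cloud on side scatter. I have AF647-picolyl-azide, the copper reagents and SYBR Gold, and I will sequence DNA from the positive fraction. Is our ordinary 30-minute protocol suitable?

A quick answer based on the words "HPG, sorting and sequencing" might prescribe six hours under argon, which would cost you a day for little likely gain. That treatment, with dye reduced to 0.1 µM, is meant for free virions. They carry so few taggable residues that a brief reaction can leave them indistinguishable from instrument noise.

You are sorting whole bacteria. An active cell contains far more new protein than a virion and usually labels well in 30 minutes, so go ahead with your ordinary protocol. A typical version runs as follows.

1. Wash the labeled and control cells in filtered PBS to remove free HPG. Apply your usual permeabilization to both, choosing one compatible with DNA recovery.
2. Premix CuSO₄, THPTA and AF647-picolyl-azide, and leave them for about three minutes in the dark. Common final concentrations for cells are 0.1 mM copper, 0.5 mM THPTA and 1–5 µM dye.
3. Add freshly dissolved aminoguanidine and sodium ascorbate to the cells at 5 mM each. Add the premix, close the tube and invert gently.
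4. Incubate for 30 minutes at room temperature, shielded from light.
5. Wash three times, counterstain with SYBR Gold, and keep the cells cold until you sort them that day.
6. Select cells by scatter and DNA stain, then place the AF647 boundary above the no-HPG sample that went through the same reaction. This matters in an estuary, because chlorophyll fluoresces in the same channel.
7. Collect the positives, inspect a few for both colors by microscopy, and extract their DNA, amplifying it if the yield is low. Carry a sheath fluid blank through these steps.

Run a small aliquot of each sample before committing the rest. If the HPG sample shows a population clearly above the control, the labeling has done its job and there is no reason to extend it.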